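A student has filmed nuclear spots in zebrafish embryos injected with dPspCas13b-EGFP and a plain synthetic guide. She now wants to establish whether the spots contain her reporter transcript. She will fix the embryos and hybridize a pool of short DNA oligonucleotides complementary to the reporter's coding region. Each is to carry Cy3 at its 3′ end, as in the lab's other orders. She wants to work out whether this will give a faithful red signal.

Start from what must happen for a spot to form. In the live embryo, the protein recognizes the guide's direct repeat, the spacer pairs with the transcript, and many bound proteins accumulate in one place. A dye on the repeat, which is the 3′ end for PspCas13b, can break this chain. That is why modifications to such guides belong on the spacer end.

Her dye, however, is on DNA probes applied after fixation. They have no direct repeat and need no protein to bind, while her actual guide is unmodified. The red signal depends only on base pairing, so approximately:

Signal above background = transcripts in the spot × probes bound per transcript × brightness per dye.

A terminal Cy3 barely affects pairing, and choosing the 3′ end imposes no special penalty on any term. She should therefore order the probes as planned, hybridize and wash by the usual single-molecule FISH protocol, and include embryos lacking the reporter. After aligning the channels, she can test whether the green nuclear puncta coincide with red spots.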